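An electrophysiologist naturally assumes that using one electrode grid throughout makes comparisons of brain-wave speed fair. Yet coarse grids exaggerate the speed of complicated waves most, probably by averaging away opposing local delays. Identical equipment can thus rank groups backwards when they differ in a second property that affects the reading.

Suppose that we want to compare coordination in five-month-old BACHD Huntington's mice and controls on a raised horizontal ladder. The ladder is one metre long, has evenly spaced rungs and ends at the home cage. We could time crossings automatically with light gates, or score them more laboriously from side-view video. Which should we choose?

The gates, like the grid, treat everyone alike but admit a second influence. Where waves differ in complexity, mice may differ in haste. A mutant scrambling home could record the best time and be judged unimpaired. The resemblance is one of logic, and haste remains an untested explanation.

Choose video, because poorly coordinated mice can finish sooner. BACHD mice can cross beams faster while slipping more, although laboratories' findings are mixed and the extension to ladders is a suspicion. Check it in a pilot at the intended age. Record missed rungs, starting latency and crossing time separately, test in both directions, and compare with rotarod performance. Treat extra missteps as a deficit even when the crossing is quick.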